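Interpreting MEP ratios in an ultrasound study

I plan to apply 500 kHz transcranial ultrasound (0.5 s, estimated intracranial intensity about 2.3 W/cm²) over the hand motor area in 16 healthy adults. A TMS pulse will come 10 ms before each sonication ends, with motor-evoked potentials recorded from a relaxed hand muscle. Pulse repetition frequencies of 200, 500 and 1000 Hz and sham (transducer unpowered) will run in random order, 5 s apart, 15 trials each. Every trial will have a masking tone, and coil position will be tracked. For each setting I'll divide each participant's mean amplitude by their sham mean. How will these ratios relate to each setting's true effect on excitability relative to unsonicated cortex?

Suppose every ratio came out near 1 despite a real effect, with stable coil tracking and successful masking. The step those controls cannot see is the denominator: an unpowered transducer does not guarantee unsonicated cortex. Three quarters of sham trials follow a real sonication by about 5 s, within a run delivering 45 sonications in five minutes.

To matter, an after-effect need only persist for seconds at an appreciable fraction of the immediate effect. That is credible, since repeated ultrasound at comparable intensities can alter excitability for minutes. Randomization spreads this influence across conditions without removing it. For illustration, if a setting lowers amplitude to 0.70 of the unsonicated level while carry-over lowers sham to 0.80, the ratio reads 0.88. Effects that need repeated exposure to one setting would also be blended across all three.

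The ratios will therefore measure each setting's immediate increment over an already sonicated background. They will probably lie closer to 1, and to each other, than the full effects, by an amount this design cannot reveal. A null result would not establish inactivity. Recovering the intended comparison requires a baseline before any sonication and separate, counterbalanced blocks or sessions for each setting and sham, with recovery to baseline verified.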